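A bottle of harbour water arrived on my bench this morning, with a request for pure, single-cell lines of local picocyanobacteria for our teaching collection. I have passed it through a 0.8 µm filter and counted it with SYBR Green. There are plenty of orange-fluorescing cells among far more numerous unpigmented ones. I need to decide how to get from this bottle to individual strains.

These counts arise because picocyanobacteria live among heterotrophs, which often sustain them but would probably swim through pour plates. I'll embed live helpers in soft agarose beneath a 0.2 µm filter, spot about one pigmented cell per drop, and dry the spots completely. Chemicals can then cross while contaminants stay put. Colony counts matching my input would support single-cell founders. Evidence for direct seawater plating is thin, and most of my spots will start contaminated, so I'll screen with broth and SYBR staining and expect to replate.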